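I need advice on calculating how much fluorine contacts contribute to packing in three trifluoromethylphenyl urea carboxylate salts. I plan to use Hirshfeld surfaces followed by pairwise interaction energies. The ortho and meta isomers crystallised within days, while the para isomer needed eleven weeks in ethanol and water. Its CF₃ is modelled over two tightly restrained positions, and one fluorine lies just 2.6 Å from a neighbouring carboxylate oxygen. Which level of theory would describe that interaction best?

That contact may be an O–H···O hydrogen bond, which typically spans 2.5–2.7 Å between acid and carboxylate. A CF₃ para to NH can become COOH during long standing in aqueous ethanol. Precedent is slim, but any calculation will simply accept the elements you supply, so verify them first.

Remove both sets of fluorines and calculate a fresh difference map. Carboxyl leaves two maxima roughly 123° apart on a planar carbon, whereas CF₃ leaves three roughly 106° apart or an annulus. Next, obtain high-resolution negative electrospray spectra of the growth solution, washed crystals and unused solid. A loss of 23.998 Da supports hydrolysis.

If the crystal has converted, refine unrestrained oxygens, find the proton, and correct the cation count and formula. It then no longer belongs in your isomer comparison. Try regrowing the para salt quickly from fresh solid in dry solvent, and compute surfaces and energies only for structures whose fluorine is supported.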